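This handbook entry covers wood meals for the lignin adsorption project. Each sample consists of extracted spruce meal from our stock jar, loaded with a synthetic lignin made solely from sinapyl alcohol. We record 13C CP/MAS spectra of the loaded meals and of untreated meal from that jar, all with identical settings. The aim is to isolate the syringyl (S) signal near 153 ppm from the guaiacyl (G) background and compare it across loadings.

All the G lignin in these samples comes from the same spruce that serves as the reference. Softwood subtraction causes trouble in hardwoods, where it can roughly halve S/G, probably because the template's 153 ppm shoulder does not match hardwood G. Those samples call for constrained peak fitting. Here the shoulder is the same in sample and reference, so subtract as usual.

1. Process all spectra identically, because differences in phasing, baseline or referencing create false features.
2. Scale the untreated spectrum to each sample at 148 ppm. Confirm that the cellulose signals also match, and adjust to them if the additive contributes near 148 ppm, since cellulose comes only from the spruce.
3. Subtract the reference. The intensity removed at 153 ppm belongs to the spruce, so the added S signal survives.
4. Integrate the remaining 153 ppm peak and divide by the scaling factor, which puts all loadings on the same wood basis.
5. Run a second untreated portion through these steps and confirm that it leaves only noise. Labs have had mixed results with subtraction, so this blank is worth recording.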